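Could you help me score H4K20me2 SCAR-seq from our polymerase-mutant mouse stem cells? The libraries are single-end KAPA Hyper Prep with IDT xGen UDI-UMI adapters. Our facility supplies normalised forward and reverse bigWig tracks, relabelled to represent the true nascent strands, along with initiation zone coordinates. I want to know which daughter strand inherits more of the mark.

Use (F − R)/(F + R), taking F and R directly from the supplied forward and reverse tracks. Raw mapped reads from this library workflow appear to represent the complement of the nascent strand, so starting from those would call for a known-bias control and possibly a sign change. Your tracks already represent the nascent strands, however, and another flip would make them wrong. Average the score around your initiation zones. Read negative on the left and positive on the right as leading-strand bias, and the opposite as lagging-strand bias.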